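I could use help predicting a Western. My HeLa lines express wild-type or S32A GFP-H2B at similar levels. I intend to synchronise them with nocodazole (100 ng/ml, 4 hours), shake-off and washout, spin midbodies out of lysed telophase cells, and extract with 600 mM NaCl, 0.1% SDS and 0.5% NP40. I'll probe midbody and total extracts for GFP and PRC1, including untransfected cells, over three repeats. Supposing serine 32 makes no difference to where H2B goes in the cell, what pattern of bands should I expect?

Let's ask what the GFP antibody sees. It reports tagged H2B in the extract, whether that came from midbodies or from chromatin that pelleted with them. Chromosomal H2B is so abundant that slight carryover could supply much of the band, and salt plus detergent would release some of it. PRC1 confirms midbody recovery but cannot establish purity.

Would that alter our prediction? If serine 32 makes no difference to location, both proteins enter chromatin and midbodies equally, so carryover adds equally to both lanes. We would need consistently dirtier preparations from one line to create a difference, and similar expression and identical handling give us little reason to expect that.

So we expect a GFP-H2B band at roughly 42–45 kDa, similarly strong for wild type and S32A in total extracts, and present for both in midbody extracts with similar GFP-to-PRC1 ratios. Untransfected lanes should lack it. PRC1, near 70 kDa, should appear in all three lines and be enriched in the midbody fractions.

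If we later argue backwards from matching bands to normal localization, carryover does matter, because a mutant absent from midbodies could still give a band. For that claim we would add a histone H3 blot and image GFP at DNA-free midbodies.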